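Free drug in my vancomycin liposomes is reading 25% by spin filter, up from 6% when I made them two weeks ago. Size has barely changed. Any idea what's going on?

Most likely it's real leakage, since drug can escape without any change in size. Fluid or low-cholesterol bilayers, storage near the lipid transition temperature, and an interior more concentrated than the outside buffer all encourage it. Match the osmolality, store at 4°C without freezing, and if necessary move to DSPC or HSPC with 40 to 45 mol% cholesterol.

Next is surface-bound vancomycin slowly coming off, especially if you use an anionic lipid. Purifying in isotonic saline should remove more of it at the start. The filter can also mislead you, because hard spins can force out drug, and membrane binding may have lowered your first reading.

To tell these apart, run an aliquot through Sephadex G-50 and compare it with a gentle spin, around 2,000 g, collecting only a fifth of the volume. Filter a free drug standard too, and check that total drug is unchanged, ideally by HPLC since vancomycin degrades in solution. If the column gives much less free drug, suspect the spin. Otherwise, reassay the purified liposomes on days 0, 1, 3 and 7. A steady climb suggests leakage, while an early plateau suggests desorption or osmotic equilibration.

You can probably still use this batch if you remove the free drug just beforehand and dose by the remeasured content. If reformulating doesn't help, make small batches and use them within a few days.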